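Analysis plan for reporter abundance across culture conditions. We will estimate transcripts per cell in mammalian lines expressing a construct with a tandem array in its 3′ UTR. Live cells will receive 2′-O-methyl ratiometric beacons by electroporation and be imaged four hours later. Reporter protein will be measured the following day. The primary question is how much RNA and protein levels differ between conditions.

Because these probes can elevate the mRNA and protein under study, each line's dose must meet two separate criteria before conditions are compared.

The first is adequate detection. Across 0.05-5 µM, we will match beacon spots to coding-region single-molecule FISH spots in cells fixed at 5 hours. We will report matches as a fraction of each channel's total and locate the plateau using the FISH denominator, with two-color FISH as the benchmark.

The second is unchanged expression. Quantitative RT-PCR and flow cytometry at 4 and 24 hours will be expressed as ratios to mock-electroporated cells, with confidence intervals. Colocalization will not substitute for this test, since probe-induced transcripts would appear in both channels.

The primary analysis will use the lowest dose satisfying both criteria. We anticipate 0.4-0.8 µM, below the roughly 1.6 µM at which susceptible lines can respond, although support for these values is limited and our own controls will govern. Data from higher doses will be flagged as potential overestimates unless that line passes the expression test at that dose.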